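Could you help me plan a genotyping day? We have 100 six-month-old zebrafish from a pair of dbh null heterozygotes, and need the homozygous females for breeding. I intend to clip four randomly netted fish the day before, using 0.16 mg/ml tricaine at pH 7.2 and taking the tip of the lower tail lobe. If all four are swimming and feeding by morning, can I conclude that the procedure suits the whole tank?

A small trial speaks only for the kinds of animal that happen to be in it. When a group contains an unmarked minority, the first few individuals will mostly belong to the majority, and their good health can appear to clear a treatment that the others won't tolerate.

Three quarters of your fish are not homozygous, so there is nearly a one in three chance that your four include no homozygote at all. Even one that recovered would say little about the rest. You could then put about 25 homozygotes through the bath with false confidence, and lose many of your intended breeders.

Adult dbh homozygotes do often die after 0.16 mg/ml tricaine, whereas they survive 0.08 mg/ml. We don't know why, and the lower figure is a working value from one laboratory. Use it for every fish, including the first four. Dilute 4 ml of buffered 4 mg/ml stock with 196 ml of system water, wait until each fish tips over and ignores a gentle pinch, then clip and transfer it to fresh water at once. Resist topping up the bath when induction seems slow. Homozygotes also sometimes die around mating, so maintain the line through heterozygotes, keep spare homozygous females, and check them after each cross.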